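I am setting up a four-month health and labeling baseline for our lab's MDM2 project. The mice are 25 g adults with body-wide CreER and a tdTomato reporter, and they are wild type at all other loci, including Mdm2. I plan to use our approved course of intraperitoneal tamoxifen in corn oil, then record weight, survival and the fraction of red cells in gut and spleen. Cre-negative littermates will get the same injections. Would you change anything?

Go ahead with your intraperitoneal course as planned. That route becomes a concern when the induced allele leaves p53 ready to fire, as E3-dead MDM2 does. In such animals, abdominal tamoxifen in oil can damage the gut in mutants alone and make a survivable genotype appear lethal, which is why they are better dosed subcutaneously. Your mice have normal Mdm2 and switch on only a fluorescent marker. The sensitizing ingredient is absent, so a route comparison would use extra animals for little gain.

Calculate each injection volume as dose divided by stock concentration, so that 2 mg at 20 mg/mL, for example, takes 100 µL. Weigh daily during dosing and recovery, then weekly, using your normal humane endpoints. Your injected littermates are suitable controls for the ordinary effects of drug and oil.

Count labeled cells in a few mice shortly after induction and in the rest at four months. Include both sexes and allow for some losses, because tamoxifen-treated males can develop hernias at about two months regardless of genotype. Record those separately.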